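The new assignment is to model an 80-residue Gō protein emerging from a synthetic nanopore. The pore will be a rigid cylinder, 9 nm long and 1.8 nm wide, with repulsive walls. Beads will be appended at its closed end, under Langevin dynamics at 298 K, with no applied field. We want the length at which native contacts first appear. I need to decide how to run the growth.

What moves the chain along? Nothing pulls it, so I have a source at the bottom of a dead end, with an outflow that I don't control. A source that runs ahead of its outflow builds a backlog, and a backlog presses together things that would otherwise stay apart.

My source is the bead insertion routine, and the backlog would be a compressed stretch of chain. Some of its pairs would score as native, raising the contact fraction, Q. I would place the onset too early, and perhaps credit the pore with promoting folding.

In ribosome tunnel models, adding residues too rapidly can inflate Q, apparently for this reason. For a smooth cylinder that's only a suspicion, and I can't borrow a safe rate, since geometry and friction probably set it. Still, I should allow time for outward transport as well as folding, even if the protein folds only after leaving.

First I'll time the escape of released chains, and take that as a rough trial interval. I'll compare it with one ten times longer, using 40 independent runs each and mean Q at every length. If there's a backlog, the faster runs should show higher Q and more beads inside the pore at equal length. In that case I'll lengthen the interval until another factor of ten makes no difference.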